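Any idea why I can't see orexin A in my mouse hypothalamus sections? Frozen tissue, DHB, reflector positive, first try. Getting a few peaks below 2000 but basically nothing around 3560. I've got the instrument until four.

Most likely lipids are suppressing it and the method favours smaller peptides. Orexin A is scarce, so it's a difficult target. Before four, I'd try these in order:

- Spot orexin A or insulin standard on and off tissue. No signal from either means settings, while signal only off tissue means suppression.
- Switch to linear positive, deflect below 1500, and increase laser power and shots. Look near average m/z 3562.
- Wash a spare section in 70% then 95% ethanol, 30 seconds each. Dry it and spot DHB at 30 mg/mL in 50% acetonitrile with 0.1% TFA, since droplets extract better than spray.
- Aim beside the fornix, around 1.5 mm behind bregma.

If it's still absent, look for orexin B near 2937 and save an adjacent section for immunostaining to confirm the level. If the level is right, try heat-stabilizing your next fresh brain at 95 °C before freezing, which alone only pauses peptidases. Orexin A may not benefit, so run an unheated brain alongside.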